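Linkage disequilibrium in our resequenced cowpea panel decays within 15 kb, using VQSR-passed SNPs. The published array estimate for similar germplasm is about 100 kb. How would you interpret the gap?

My best bet is that the gap mostly reflects allele frequencies and marker selection. Arrays favour common SNPs, whereas resequencing adds many rare variants, which have low r² with most neighbours and pull the curve down. Both estimates could be right for their marker sets.

I would check in this order:

1. Match the published minor allele frequency cutoff, also trying 0.05 and 0.10, then restrict your calls to the array positions. If decay moves towards 100 kb, marker selection probably explains the gap.

2. Match the calculation. Distance to half the maximum r² can differ severalfold from distance to 0.2 or 0.1, and sparse arrays resolve the initial drop poorly. In PLINK 1.9, set --ld-window-r2 0, --ld-window 99999 and --ld-window-kb 1000, since the defaults omit many pairs.

3. Check genotype quality. VQSR judges sites, so passing SNPs can still carry wrong genotypes that weaken LD. Try masking genotypes below GQ 20 and dropping sites with over 20% missingness or, for inbred lines, over 10% heterozygosity. False SNPs also weaken LD, and VQSR can admit them if its training and truth markers are poorly called in your data. If many of those markers fail standard hard filters, recalibrate without them and see whether decay slows.

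4. Compare the panels. Relatedness, structure and small samples inflate r², so recalculate within subpopulations at similar sample sizes.

If the gap survives, your panel may really capture more historical recombination. For GWAS candidate intervals, use local LD around each peak, because chromosome arms and pericentromeric regions differ greatly.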